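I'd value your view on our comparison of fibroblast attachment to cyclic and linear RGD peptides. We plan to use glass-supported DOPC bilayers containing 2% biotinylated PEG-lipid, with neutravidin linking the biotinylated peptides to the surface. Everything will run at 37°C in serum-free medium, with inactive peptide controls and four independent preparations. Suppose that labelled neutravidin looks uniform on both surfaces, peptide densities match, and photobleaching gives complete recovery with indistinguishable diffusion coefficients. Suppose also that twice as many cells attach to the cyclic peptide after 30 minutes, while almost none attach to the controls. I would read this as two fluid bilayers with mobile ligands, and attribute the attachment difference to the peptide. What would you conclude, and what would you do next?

Your reading depends on what the cells meet when they land, so I would start with the surface. DOPC is far above its melting transition at 37°C. Unruptured vesicles or protein stuck directly to glass could look uniform, but neither would give complete recovery after bleaching. Neutravidin can crowd or crosslink biotinylated lipids, so mobile lipid alone would not establish mobile ligand. However, I take your bleaching to be of the labelled neutravidin, which carries the peptide and therefore reports on the right component.

Next comes the peptide. Unequal loading could produce a twofold difference, but your densities match. Some media contain free biotin, although biotin generally leaves neutravidin too slowly for much exchange in 30 minutes, and both peptides share that linkage.

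The cells then arrive without serum proteins to coat any defects. They may bring some fibronectin of their own, but if that or exposed glass were enough to hold them, they would also attach to the inactive controls. Almost none do, so attachment requires the active peptide.

Once integrins bind, they can drag ligands into clusters, and a fluid bilayer offers little lateral resistance. That could limit spreading and mature adhesions, but you are measuring early attachment. Both surfaces start with the same density and mobility, so any extra clustering on cyclic RGD would be a consequence of the peptide. The same applies to better survival during rinsing. Cells might extract some lipid anchors, but the anchors are identical and offer no independent reason for one surface to win.

Finally, the direction makes sense. It is established that suitably cyclised RGD peptides bind integrins such as αvβ3 more tightly than flexible linear ones, although your counts do not themselves measure affinity.

I would conclude with good confidence that both bilayers are fluid, their ligands are mobile, and the cyclic peptide supports about twice the attachment under these conditions. Go ahead as designed, and report the ratio with its uncertainty across the four preparations.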